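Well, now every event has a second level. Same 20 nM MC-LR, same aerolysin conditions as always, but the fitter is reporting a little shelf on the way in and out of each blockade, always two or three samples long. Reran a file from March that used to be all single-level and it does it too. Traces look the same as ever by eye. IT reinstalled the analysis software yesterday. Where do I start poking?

Start with the fitter's minimum level duration, which the reinstall probably reset. The March file points squarely at the software, and those shelves are almost certainly the filtered edges of each blockade being fitted as levels.

Restore the old configuration if IT has it, or look for settings saved with your March results. Otherwise, set the minimum to two or three filter rise times, about 70 to 100 microseconds at 10 kHz, and comfortably above three samples. Check the sample rate, filter cutoff and step sensitivity too.

Rerun the March file until counts, depths and dwell times match the original. If they won't, ask for the previous software version. Then export the working settings and reprocess anything analysed since yesterday.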